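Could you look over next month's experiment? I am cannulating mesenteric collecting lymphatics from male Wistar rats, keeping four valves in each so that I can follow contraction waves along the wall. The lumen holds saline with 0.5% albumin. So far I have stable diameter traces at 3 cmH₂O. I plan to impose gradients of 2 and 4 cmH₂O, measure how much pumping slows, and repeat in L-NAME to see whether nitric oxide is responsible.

Even healthy four-valve segments rarely slow at those gradients, probably because shear is too low. Since you need the length, add 1 mM L-arginine to the saline in the tubing, pipettes and lumen. Most should then respond, but report the response as enhanced.

Keep L-NAME for separate, unsupplemented vessels, because arginine competes with it and often defeats the block. Use two-valve segments, which usually respond unaided, and test flow before and after 20–30 minutes of 100 µM L-NAME in the bath. The evidence is limited, so pilot both preparations on your rig.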